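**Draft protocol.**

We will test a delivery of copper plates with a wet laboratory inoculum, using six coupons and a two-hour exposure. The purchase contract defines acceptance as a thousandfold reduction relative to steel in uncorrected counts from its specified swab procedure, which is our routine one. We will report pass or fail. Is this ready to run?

**Comments.** Using one procedure across unlike materials can carry over a false expectation of yield, as when a culture-adapted virus overpredicts sequencing reads from field isolates. Indeed, contact plates can give 100–1,000 times more colonies than swabs on copper, while nearly matching them on steel, probably because injured cells die during swabbing.

That would matter if we were estimating all recoverable survivors. Here, the swab result itself defines acceptance, so additional contact colonies could not change the decision. The plan is ready.

1. Swab copper and steel as specified.
2. Calculate the reduction, using the detection limit for blanks.
3. Report pass or fail, naming the procedure.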